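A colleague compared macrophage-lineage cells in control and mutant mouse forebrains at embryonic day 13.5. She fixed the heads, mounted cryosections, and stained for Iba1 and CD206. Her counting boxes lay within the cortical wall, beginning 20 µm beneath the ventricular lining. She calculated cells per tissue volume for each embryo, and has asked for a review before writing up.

Ordinary cryosections are the usual first choice, and they suit this job. They become unreliable when the targets rest on the ventricular surface, where unsupported macrophages are shed or shifted during processing. Such counts call for thick slices coated again in agarose ahead of staining. Her boxes, however, lie wholly inside the wall, where neighboring tissue holds every cell she scored. She has no reason to repeat the preparation. She should compare genotypes as planned, with embryos as replicates, and describe the result as density within the cortical wall.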